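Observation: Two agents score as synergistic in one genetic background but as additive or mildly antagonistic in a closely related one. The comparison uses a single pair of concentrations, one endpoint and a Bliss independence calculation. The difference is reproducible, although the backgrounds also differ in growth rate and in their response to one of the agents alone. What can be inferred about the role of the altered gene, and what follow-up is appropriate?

The combination response depends on background under these conditions, but that does not yet show that the gene mediates the interaction.

The likeliest alternative is a shift in single-agent potency. The same concentration sits at a different point on each background's dose-response curve, and Bliss scores vary with that position. With steep curves, even an agent combined with itself can look synergistic, while a nearly maximal single-agent effect leaves no room for synergy. Growth rate can also change the score, because a fixed endpoint spans different numbers of doublings. An unrelated genetic difference is a third possibility. All three would be reproducible.

Start with full single-agent curves in both backgrounds. Then run a roughly 8 by 8 matrix of twofold dilutions, including zero doses and centered on each background's own IC50 values, in three independent experiments. If either agent also has a protective effect, extend its range downward, since protection at higher doses can cancel synergy. Measure starting numbers and several time points so that growth can be corrected for, and compare Bliss and Loewe scores at matched effect levels. Add a survival assay if the claim concerns killing.

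If the difference disappears, altered sensitivity or growth is a sufficient explanation. If it persists across the matrix, restore the gene and test an independently made mutant, ideally alongside an unrelated mutant with similar growth. Rescue would then support a role in the interaction, though not necessarily a direct one.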